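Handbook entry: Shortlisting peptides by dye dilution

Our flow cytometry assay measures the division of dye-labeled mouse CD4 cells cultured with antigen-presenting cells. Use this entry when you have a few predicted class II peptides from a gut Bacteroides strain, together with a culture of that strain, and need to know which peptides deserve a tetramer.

1. Prime each group with one peptide in adjuvant, because this expands rare cells. Priming with bacteria can leave too few to detect.
2. Recall with whole killed bacteria, because this tests natural processing.
3. Run separate peptide-only and no-antigen cultures to confirm priming and measure background.
4. Subtract background, and require both recalls to exceed those of adjuvant-only mice, since bacteria can also stimulate unprimed cultures.
5. Check the resulting tetramer in colonized and sham-treated mice, because evidence for this screen is narrow and colonization may prime different cells.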